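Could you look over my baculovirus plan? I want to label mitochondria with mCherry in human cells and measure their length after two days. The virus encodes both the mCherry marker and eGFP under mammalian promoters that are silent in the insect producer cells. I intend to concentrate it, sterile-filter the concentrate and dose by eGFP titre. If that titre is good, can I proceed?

Filter the concentrate as planned and titre the filtered stock. Final filtration is a problem when baculovirus carries passively loaded protein, because delivery of that protein falls severely while titre barely changes. Your promoters are silent during production, so all the mCherry you image will be made in the human cells from delivered DNA. Gene delivery is exactly what your eGFP titre measures. Set the dose from that number, transduce the cells, and image the mitochondria on day two.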